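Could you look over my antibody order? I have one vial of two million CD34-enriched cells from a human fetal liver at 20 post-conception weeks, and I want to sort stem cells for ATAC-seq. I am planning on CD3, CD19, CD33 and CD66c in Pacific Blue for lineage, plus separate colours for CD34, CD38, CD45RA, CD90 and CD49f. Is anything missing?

Normally you would reject everything Pacific Blue-positive, but here that risks throwing away your stem cells. CD66c and CD33 each stain a large share of fetal liver CD34+ cells at this age, perhaps over half. Order them in separate colours and test a small, Fc-blocked aliquot first. Using fluorescence-minus-one thresholds from that same liver, measure what fraction of CD34+CD38−CD45RA−CD90+CD49f+ cells each antibody labels. Unless that fraction is negligible, leave the marker out of your exclusion gate. No dependable reference percentages are established, so let your aliquot decide.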